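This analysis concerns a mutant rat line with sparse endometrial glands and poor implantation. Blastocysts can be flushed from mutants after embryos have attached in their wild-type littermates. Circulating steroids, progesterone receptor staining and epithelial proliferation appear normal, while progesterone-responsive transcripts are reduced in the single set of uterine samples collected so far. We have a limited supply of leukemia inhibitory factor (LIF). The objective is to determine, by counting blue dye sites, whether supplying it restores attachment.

The dosing day will be set by uterine state. A weak progesterone response can slow priming without abolishing it, so LIF given on the wild-type schedule could miss a window that opens later. That reasoning comes from one mouse line, and both timing and dose require a pilot in rats.

We will first confirm that Ihh, Hdc, Fst and Ltf track receptivity in wild-type rats. Mutants will then be sampled on the normal receptive day and the following day, each against receptive controls. Low progesterone targets and high Ltf that subsequently normalize will be classed as a delay. Normal hormones and proliferation do not exclude one. If the targets never recover, postponing treatment is unlikely to help.

The primary comparison will be sites per female after LIF or vehicle on the best-matching day, with both groups collected the next day and attachment verified by COX2. Protein permitting, another group will receive LIF on the standard day. Failure in that group alone will not count as evidence against rescue.

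Decidual Bmp2 and Wnt4 will be analyzed separately, matched for time since attachment. A deficit will prompt progesterone-maintained diapause in both genotypes to test whether extended priming corrects it.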